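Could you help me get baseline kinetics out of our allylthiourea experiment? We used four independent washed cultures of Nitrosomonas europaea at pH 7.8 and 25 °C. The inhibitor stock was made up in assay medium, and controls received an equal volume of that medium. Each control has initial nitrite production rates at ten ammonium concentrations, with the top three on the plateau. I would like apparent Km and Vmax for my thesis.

The natural first move is to fit the existing controls, and here that is right.

Reuse becomes risky when controls carry DMSO. At 0.1%, it can reduce both parameters by around a tenth to a third without slowing growth, apparently more in Nitrosospira multiformis than in your species. Labs disagree on the effect, so such controls need checking against solvent-free curves. Your stock was made in assay medium, however, so your controls already are the solvent-free reference.

Fit v = Vmax × S/(Km + S) to each culture by nonlinear regression, with rates normalized to protein or cell number, and inspect the residuals. For each parameter, report the mean of the four estimates with a 95% interval of mean ± 3.18 × SD/√4.

Give the pH and temperature, and say whether Km means total ammonium or free ammonia. To convert to free ammonia, multiply by 1/(1 + 10^(9.25 − 7.8)), or about 0.034. You need no further experiment or correction.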